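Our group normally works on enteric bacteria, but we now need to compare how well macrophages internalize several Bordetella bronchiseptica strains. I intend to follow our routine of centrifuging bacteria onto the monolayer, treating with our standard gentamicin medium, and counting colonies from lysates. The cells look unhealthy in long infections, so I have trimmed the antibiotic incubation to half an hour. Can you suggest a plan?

You shortened the exposure while keeping an enteric dose. In half an hour, this species may require tenfold more gentamicin, around 1 mg/mL. With internal recovery as low as 0.01%, even slight extracellular survival overwhelms your measurement. That dose is not widely validated, so test 0.25–2 mg/mL for 30 minutes against each strain's entire inoculum without cells. Wash, plate the complete samples, and select the lowest reproducibly sterilizing concentration. Also drop the centrifugation. Your unhealthy cells suggest cytotoxicity, which spinning worsens, and leaky macrophages admit antibiotic, making uptake look falsely low.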